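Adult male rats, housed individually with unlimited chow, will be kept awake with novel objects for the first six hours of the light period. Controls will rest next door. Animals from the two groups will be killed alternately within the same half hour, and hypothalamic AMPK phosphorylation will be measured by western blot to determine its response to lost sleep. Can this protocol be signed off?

Time of day is the usual objection, but alternating collection within half an hour deals with it. What remains is that the manipulation lengthens activity, while the readout responds to fuel supply. Animals made to stay active don't necessarily adjust their meals to their needs, and a fuel sensor will register the mismatch whatever its origin.

Mice kept awake over these hours can lose about 5% of their weight with food in reach. Findings are inconsistent, with intake unchanged in some hands and more than doubled in others, so for rats this is a suspicion to test. A deficit would tend to raise hypothalamic AMPK phosphorylation, and extra meals to lower it, and you would credit either to sleep loss. Hold the sign-off for a pilot, bearing in mind that weight matching and supplementation are reasoned controls that await validation.

1. Weigh each rat at collection time on two baseline days and after treatment, and calculate change from its own mean. Measure intake in both groups, subtracting spilled food.
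2. If deprived rats eat more, match intake or remove food from both groups. Check weight anyway, because they could still be in deficit.
3. If weight falls, don't rely on pair-feeding. Add undisturbed rats without chow, adjusting the fast to give a similar loss and recording their sleep. Consider also a supplemented deprived group with diet-matched sleepers, verifying that its weight holds.
4. Keep water available, collect at one circadian time without refeeding, and compare deprived rats directly with each control group.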